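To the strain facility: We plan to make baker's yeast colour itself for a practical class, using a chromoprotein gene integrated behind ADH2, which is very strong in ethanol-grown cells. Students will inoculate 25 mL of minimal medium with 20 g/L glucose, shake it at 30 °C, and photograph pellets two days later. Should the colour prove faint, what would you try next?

We would first ask how the cells reach the condition in which you expect them to perform. Living things bring their past along, so matching the final surroundings need not match the response. Azide, for instance, slows particles inside yeast much less if the cells have first had a sugar-free wash, although the dose is the same and nobody knows why washing protects them.

Your cells will meet ethanol only as what remains after a glucose meal, while the promoter earned its reputation in cells raised on ethanol. Pale pellets could therefore get a perfectly good chromoprotein rejected.

In minimal glucose batches, ADH2 gives roughly thirtyfold less expression than on ethanol alone, possibly because protein synthesis is limited by the time it switches on. Change the promoter next. SSA1 and HXT7 both rise as glucose runs out, peaking near 48 and 24 hours respectively, so SSA1 suits your class. That timing rests on limited reporter data. Send us both as GFP fusions at one locus, and we will follow them in your medium beside ADH2 and a GFP-free strain. Then put the chromoprotein behind the best two and compare pellets at 48 hours.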